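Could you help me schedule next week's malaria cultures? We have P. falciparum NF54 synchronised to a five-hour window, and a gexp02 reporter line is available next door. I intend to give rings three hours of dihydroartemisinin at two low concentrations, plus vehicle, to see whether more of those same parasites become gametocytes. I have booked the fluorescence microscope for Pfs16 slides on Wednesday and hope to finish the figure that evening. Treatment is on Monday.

Base the figure on gametocytes you can recognise by shape on Friday. Wednesday's slides cannot settle the question, because dihydroartemisinin can raise Pfs16 positivity in the treated ring generation without a detectable rise in gametocyte development. That can make no effect look like induction, even with good vehicle and antibody controls. Selecting cells with one nucleus may not rescue it, as arrested asexual parasites can have one too.

**Beforehand,** confirm in unblocked cultures that most parasites survive both concentrations, and repeat that check alongside the experiment. Rates become untrustworthy when killing is heavy.

**On Monday (day 0),** treat, wash, and put all three arms into N-acetylglucosamine so that asexual parasites cannot multiply.

**On Tuesday,** determine total parasitaemia for every arm separately, before any schizonts burst.

**On Wednesday,** stain for Pfs16 at about 48 hours if you wish. Use aliquots of the same cultures, given ML10 in time to prevent egress, and plot the result separately as marker positivity.

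**On Friday (day 4),** roughly 96 hours after invasion, make Giemsa smears. Count only definite gametocytes, such as D-shaped or elongated cells, per red cell. Leave out ambiguous round forms. Percentage conversion equals 100 × Friday's gametocytaemia / Tuesday's parasitaemia. Plot gametocytaemia beside it so that readers can spot a rate driven by parasite loss.

**Afterwards,** take another smear from every arm in case the drug slowed development. Do borrow the gexp02 line, since its early signal helps distinguish conversion from later death.

Finally, set the treated-to-vehicle ratios for each readout side by side. An increase counts as conversion only when the smears or the reporter support it. One confined to Pfs16 remains unconfirmed. This behaviour of Pfs16 rests on little evidence, so your comparison will show whether it affects your line. If you find no induction, do not extend that conclusion to other stages or the next cycle.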